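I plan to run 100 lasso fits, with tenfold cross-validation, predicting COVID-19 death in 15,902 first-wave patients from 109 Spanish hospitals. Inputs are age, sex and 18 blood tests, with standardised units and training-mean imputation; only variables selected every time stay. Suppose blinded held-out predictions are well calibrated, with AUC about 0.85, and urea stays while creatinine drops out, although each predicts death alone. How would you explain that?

Lasso penalises the absolute size of its coefficients, so a variable survives only if it adds enough predictive information beyond the others. When two inputs are strongly correlated, it tends to keep the more informative one and shrink the other to zero. Requiring selection in all 100 fits sharpens this, because one omission eliminates a variable.

Urea and creatinine both rise as glomerular filtration falls, which is why each predicts death alone. Urea also rises disproportionately with dehydration, poor renal perfusion and protein breakdown, all common in severe illness. Creatinine depends on muscle mass and can look deceptively normal in frail older patients. Most likely, then, urea carries their shared kidney signal plus some extra information about severity, leaving creatinine little to add.

Could the preference be a quirk of Spanish first-wave records? That would require some peculiarity favouring urea across many of the 109 hospitals, whereas these are routine assays and ordinary physiology already predicts the result. The held-out performance also argues against substantial overfitting. The AUC and calibration could differ in later waves or other countries, but that would not change why urea displaced creatinine in these patients.

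I would report that creatinine is prognostic but largely redundant once urea and the other inputs are included. Kidney dysfunction still matters in your model, and urea represents it.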